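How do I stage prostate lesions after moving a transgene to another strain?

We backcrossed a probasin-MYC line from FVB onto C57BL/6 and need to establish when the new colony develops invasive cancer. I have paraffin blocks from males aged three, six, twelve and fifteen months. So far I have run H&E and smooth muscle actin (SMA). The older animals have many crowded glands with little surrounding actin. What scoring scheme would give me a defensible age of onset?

Add a basal cell stain before calling any of those glands cancer. In MYC-driven prostate, the muscle sheath disappears ahead of the basal layer. Cribriform prostatic intraepithelial neoplasia (PIN) can have almost no SMA and still be in situ, so dating cancer from actin loss could put onset too early.

Cut adjacent sections for H&E, SMA, and either keratin 5 or p63. Benign glands on the slide must show basal staining. A luminal keratin will not help, since it labels PIN and carcinoma alike.

Let the SMA gaps guide you to suspect borders, particularly around cribriform glands, and search there for flattened basal cells. Assign each lesion to one of four groups.

1. PIN has atypical but polarized columnar cells, an open lumen and a mostly complete basal layer.
2. Cribriform PIN has unpolarized layers bridging the lumen, some basal cells and no stromal entry, however little SMA remains.
3. Apparent microinvasion consists of small buds or nests entering stroma where SMA is missing. Note whether they carry basal cells.
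4. Unequivocal carcinoma infiltrates stroma or fat and has no basal cells at all. Verify this at a second level, because survivors can be scarce.

Give separate onset ages for groups 3 and 4, as they may differ considerably.

Do not reject a bud for having modest nucleoli. Atypia declines from PIN through cribriform lesions to microinvasion, and becomes marked again in larger tumors. Nearby lymphocytes are supportive but not decisive. Neither Nkx3.1 loss nor brighter MYC staining is required.

These criteria rest on descriptions of FVB mice, with no established error rates or size cutoffs, so revalidate them in your colony. Read a pilot set with and without the basal stain, see how many calls change, and then freeze your rules. For orientation, the lower-expressing FVB line reaches ventral microinvasion at about a year, and the higher-expressing line gets there sooner. Your timing may differ, but frequent carcinoma far ahead of the parent line should send you back to check the basal staining.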